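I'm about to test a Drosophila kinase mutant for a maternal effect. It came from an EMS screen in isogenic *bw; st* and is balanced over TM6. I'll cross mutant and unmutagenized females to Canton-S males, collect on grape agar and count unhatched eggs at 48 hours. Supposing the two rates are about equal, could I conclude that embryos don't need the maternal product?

Your comparison assumes that untreated means unaffected. Established stocks have peculiarities of their own, which enter the readout before the experiment adds anything. Biochemists meet this when protein made in bacteria already carries phosphate, probably from the host, and differences between their phosphorylation treatments shrink.

Your parent stock may likewise start with many dead eggs, so a tie could make you abandon a real maternal effect.

In fact, *bw; st* mothers can lose roughly half their eggs, apparently before the first mitosis is complete. Mutant embryos might die just as often, but later. Include mutant/TM6 sisters to show what healthy hatching looks like. For all three genotypes, fix at least 150 eggs, using time points near 50 and 90 minutes, and stage them with DAPI. Compare them with and without embryos stuck in cycle 1. If the controls then agree and the mutant trails both, you have evidence of an effect. If it still resembles the parent, background remains a sufficient explanation.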